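A long read from maize can receive the top mapping score and still be in the wrong place. If its true source is absent from the reference genome, it settles on a related repeat and generates false variants. Additional reads repeat the mistake.

In hybrid yeast, two or three neighbouring markers may seem to show that one parent's version has been lost. Real losses are rare and markers abundant, so false runs, probably genotyping errors, inflate the count. Both analyses treat each discrepancy as an event, allowing errors across a large background to pass for discoveries.

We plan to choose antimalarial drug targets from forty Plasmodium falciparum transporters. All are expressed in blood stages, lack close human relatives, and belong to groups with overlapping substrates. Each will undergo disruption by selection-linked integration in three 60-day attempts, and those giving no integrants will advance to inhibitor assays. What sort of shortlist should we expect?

This selection rule also accepts every discrepancy, so the list's quality depends on how scarce real events are.

| Role | Genome analyses | Target search |
|---|---|---|
| Large background | Unchanged sites | Dispensable transporters |
| Scored event | Variant or marker loss | No integrants |
| Ordinary fault | Misplaced read or probable miscall | Unworkable construct or locus |

The failure rate has to be measured, but one dispensable gene in six is a tentative guide. If redundancy leaves only four essential transporters, the other 36 will add about six false targets. Most of the inhibitor work would go to proteins that cultured parasites can do without.

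Treat the shortlisted genes as undetermined until a separate genetic test decides. Remove any with a verified viable knockout. Excise the others conditionally with DiCre, verify the deletion and, where detectable, protein loss, and compare with mock-treated cultures across roughly four cycles. Advance a transporter as essential only once its inactivation is shown to stop proliferation.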